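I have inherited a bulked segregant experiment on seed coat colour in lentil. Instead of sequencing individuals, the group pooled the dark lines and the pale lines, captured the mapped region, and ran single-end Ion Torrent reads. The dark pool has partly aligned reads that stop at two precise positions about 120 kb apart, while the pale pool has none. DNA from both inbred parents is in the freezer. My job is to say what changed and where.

I cannot assume that either position is a breakpoint. Whatever the pooling or instrument, reads from DNA the reference lacks can stick to a short repeat at an intact site, stopping precisely where the resemblance ends and tracking colour perfectly.

I will amplify across each position in both parents, leaving time for much longer products, and get long reads from them. Then I will patch the recovered allele into the reference and remap both pools. I will accept it as the whole explanation only if both clusters clear. Otherwise, I will look for misassembly or a second variant.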